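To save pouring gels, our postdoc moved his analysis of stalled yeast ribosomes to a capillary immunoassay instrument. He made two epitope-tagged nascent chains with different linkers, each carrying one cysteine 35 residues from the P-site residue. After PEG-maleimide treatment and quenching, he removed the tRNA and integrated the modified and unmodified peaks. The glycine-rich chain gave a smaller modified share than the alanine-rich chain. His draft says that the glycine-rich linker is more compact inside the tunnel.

The peaks support a difference in accessibility, but they do not establish conformation. Cysteines that have already left the tunnel label incompletely, and their plateau varies between constructs, potentially by about twofold. An extended chain with a low plateau can therefore look more buried than a compact one. This happens during labelling, so changing the instrument does not remove it.

He should place single cysteines at about 20, 25, 30, 35, 40 and 45 residues in both chains and label them identically. If either series lacks a protected floor or an exposed plateau, he should widen it. From background-corrected peak areas, he can calculate modified/(modified + unmodified), divide by that chain's own plateau, and report the interval where the ratio crosses one half. The chain protected farther from the P site is more compact.

The usual boundary values come from just one bacterial peptide, so he needs compact and extended references on yeast ribosomes. He should also confirm that protected cysteines gain label after RNase release. Until then, either ranking remains possible.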